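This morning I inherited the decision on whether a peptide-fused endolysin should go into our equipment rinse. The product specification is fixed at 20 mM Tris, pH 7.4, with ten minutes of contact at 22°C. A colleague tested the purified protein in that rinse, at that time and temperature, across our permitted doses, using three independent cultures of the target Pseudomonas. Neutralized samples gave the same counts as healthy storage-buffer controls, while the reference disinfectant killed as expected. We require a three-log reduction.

The assay liquid here is the product itself, and its specification is fixed. A negative in pH 7.4 Tris would worry me if it were being used to judge whether a fusion can kill at all, because a different buffer, a higher pH or a longer exposure can reveal activity. My question is only whether it kills in this rinse within ten minutes, and my colleague measured exactly that. Activity in HEPES after six hours could not change the decision, so I have no reason to request more buffers.

I can read the counts in the ordinary way. The reduction is log10(control CFU/treated CFU), and matching counts put it near zero, far below the required three. The untreated cells survived, the reference disinfectant showed that the assay detects killing, and the result held across cultures and allowable doses.

I will reject the protein for this product. My entry will read, "No detectable killing of the target strain in the specified rinse after ten minutes at 22°C, at any dose tested."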